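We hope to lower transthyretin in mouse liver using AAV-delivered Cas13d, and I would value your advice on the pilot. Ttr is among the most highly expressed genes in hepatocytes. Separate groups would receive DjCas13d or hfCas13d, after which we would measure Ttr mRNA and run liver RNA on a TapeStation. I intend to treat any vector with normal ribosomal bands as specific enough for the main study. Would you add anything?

A TapeStation profile comes from separating total RNA by size, and since most of that RNA is ribosomal, it says little about individual messages. In transfected cells with abundant targets, DjCas13d leaves those bands normal while dysregulating hundreds of genes, so it usually looks as good as the far cleaner hfCas13d. Whether the same happens with AAV or in animals remains unknown, but normal bands cannot certify your vectors.

Add a non-targeting group for each enzyme at the same vector dose. Confirm Ttr knockdown, then sequence liver RNA from at least three mice per group, at about 25 million reads per animal. Count changed genes relative to the matching non-targeting group. I would not substitute a fluorescent reporter, which has yet to be validated for ranking enzymes on endogenous targets.

Will this definitely separate the vectors? No. It separates the enzymes in culture, but liver may behave differently, and variation between mice may demand larger groups. It does measure the disturbance you care about, so choose the vector that lowers Ttr adequately with the fewest other expression changes.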